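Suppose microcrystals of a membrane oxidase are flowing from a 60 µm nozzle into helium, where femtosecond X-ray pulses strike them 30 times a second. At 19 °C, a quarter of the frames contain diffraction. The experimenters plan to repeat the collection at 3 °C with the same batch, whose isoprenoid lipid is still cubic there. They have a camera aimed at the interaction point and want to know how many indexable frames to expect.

Each pulse samples a narrow column through the stream. For randomly dispersed crystals, the count in that column is Poisson, with mean λ proportional to stream diameter. Blank shots have probability exp(−λ), so the hit fraction is H = 1 − exp(−λ). Here λ = −ln(0.75) ≈ 0.29.

Carrying that value over assumes that the nozzle sets the diameter. However, cooling can stiffen the phase, broadening it and letting lumps build where pulses formerly broke it off. The mean becomes rλ, where r is the cold diameter divided by the warm one. Obtain each from dozens of images taken during exposure, since the lumps develop under the beam.

Exactly one crystal appears with probability rλ exp(−rλ). Dividing by the new hit fraction, 1 − exp(−rλ), approximates the share of hits that index.

Taking r = 2 for illustration, hits climb from 25% to 44%, while their single-crystal share slips from 86% to 74%. The product, which governs beamtime, rises from 22% to 32%.

This model is approximate and has little experimental testing, so check it with a short cold run.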